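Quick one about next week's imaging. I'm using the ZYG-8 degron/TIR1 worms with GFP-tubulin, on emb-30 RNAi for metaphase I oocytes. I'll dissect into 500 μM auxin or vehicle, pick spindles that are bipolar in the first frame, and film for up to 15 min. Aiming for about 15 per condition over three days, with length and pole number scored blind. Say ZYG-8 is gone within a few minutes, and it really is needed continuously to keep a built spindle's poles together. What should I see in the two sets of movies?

Because you start with spindles that are already bipolar, any later loss of poles reflects a failure of maintenance. With ZYG-8 gone in a few minutes, you have roughly ten more minutes of filming, and these spindle microtubules turn over in tens of seconds, so there is ample time for the structure to respond.

I did wonder whether the emb-30 arrest, together with dissection and imaging, might loosen poles by itself. That would have to happen in a large share of spindles within 15 minutes to hide your effect. Metaphase I arrested spindles normally stay bipolar for longer than that, and your vehicle oocytes get the same arrest and handling, so it would not create a difference between the groups.

In the vehicle movies, you should therefore see spindles that keep two focused poles and a fairly steady length, with perhaps some drifting or an occasional untidy pole. The auxin movies should look the same at first. After a lag of a few minutes, the poles should broaden and fray, and then split, leaving many spindles with three or more poles or no clear poles by the end. Onset will vary between oocytes. Length may change as the poles come apart, although your premise does not fix the direction. The clearest readout will be the fraction still bipolar, which should fall over time in auxin and stay near 100% in vehicle.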